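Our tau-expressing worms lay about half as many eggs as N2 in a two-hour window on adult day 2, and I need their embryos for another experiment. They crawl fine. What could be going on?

My first guess is egg retention, since tau can impair the egg-laying circuit while sparing crawling. Count the eggs inside 20 adults per strain to separate the possibilities.

- A fuller uterus with late-stage embryos means retention. Bleach the adults to release them, bearing in mind that they'll be older than N2 embryos.
- A normal or emptier uterus suggests lower production, from tau or the transgene insertion. Use two to three times as many well-fed mothers.
- If tau worms reach L4 late, their laying peak may be shifted. Stage both strains from picked L4s and compare days 1 to 3.

For your experiment, I'd grow extra plates and bleach day 1 adults. If you need tightly staged embryos, dissect the mothers and pick two- to four-cell embryos.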